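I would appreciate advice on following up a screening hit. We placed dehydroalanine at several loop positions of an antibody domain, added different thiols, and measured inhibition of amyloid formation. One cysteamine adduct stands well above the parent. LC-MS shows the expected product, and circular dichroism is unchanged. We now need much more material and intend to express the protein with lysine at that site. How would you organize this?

I would organize it around expressing the cysteine precursor and modifying it. The lysine protein may lose the improvement and could even fall below the parent.

Dehydroalanine has no alpha-carbon stereocenter, so adding a thiol yields D and L epimers. Your activity might depend on the D epimer, which ribosomes do not make, or on a subtle loop change. Your mass and spectrum rule out neither.

The deciding experiment is a shared dilution series containing the parent, the hit, the lysine protein, and the lysine protein exposed to the same reagents. That last sample shows whether exposure itself improves inhibition. Collect unseeded curves to assess nucleation, and use about 30% preformed seeds to isolate elongation. Change production routes only if the encoded protein works at the same doses and slows the same steps.

Meanwhile, assay every larger batch of adduct, because the epimer ratio could shift without changing the mass. Evidence for failed transfer is narrow, so let your own comparison settle the matter.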